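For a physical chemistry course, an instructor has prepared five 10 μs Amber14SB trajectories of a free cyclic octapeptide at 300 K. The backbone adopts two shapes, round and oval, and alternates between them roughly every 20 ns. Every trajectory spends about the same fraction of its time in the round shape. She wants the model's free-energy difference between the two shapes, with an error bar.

Let a be the rate from round to oval, and b the reverse rate. The probability p of being round obeys

dp/dt = −ap + b(1 − p).

Its solution is

p(t) = p_eq + [p(0) − p_eq]exp(−t/τ),

where p_eq = b/(a + b) and τ = 1/(a + b).

If τ greatly exceeds the run length, p stays near p(0). Repeats that settle into one basin then agree regardless of its true stability. This can happen in rings whose neighboring ψ angles must flip together, and it calls for hotter sampling and comparison across protocols.

Here, however, the shapes alternate every 20 ns or so, giving about 500 crossings per trajectory. The exponential dies away early, and ordinary time averages estimate p_eq.

She can therefore discard the initial relaxation and measure each run's round fraction f. Boltzmann weighting gives

G_round − G_oval = −RT ln[f/(1 − f)].

She should report the mean of the five values, with their standard deviation divided by √5 as its standard error. That error describes sampling precision within this model.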